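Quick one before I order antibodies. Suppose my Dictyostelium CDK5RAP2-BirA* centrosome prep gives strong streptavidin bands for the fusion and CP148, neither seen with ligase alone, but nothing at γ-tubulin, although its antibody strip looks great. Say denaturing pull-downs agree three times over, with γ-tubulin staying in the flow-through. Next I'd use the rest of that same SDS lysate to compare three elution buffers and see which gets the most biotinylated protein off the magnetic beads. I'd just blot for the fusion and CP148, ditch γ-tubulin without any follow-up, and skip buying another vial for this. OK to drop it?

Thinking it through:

A protein that is not captured cannot report on elution, so dropping γ-tubulin seems sensible. For that to be wrong, biotinylated γ-tubulin would have to be reaching the beads unnoticed and revealing something about the buffers that the other two proteins miss.

The most plausible route is that it binds but never comes off. However, it stays in the flow-through in three pull-downs and gives no streptavidin band in the prep, so any bound fraction is probably tiny. Failed detection is unlikely given the good antibody strip, and denaturation makes a biotin hidden inside a complex unlikely too.

CDK5RAP2 family proteins are associated with γ-tubulin recruitment, so the negative could look surprising. Labeling requires accessible lysines near the ligase, though, and a real partner can escape it through geometry alone. That would matter for a claim that the two proteins do not interact, but it has no bearing on buffer choice. The comparison also uses the same SDS lysate, in which labeling has stopped, so no new γ-tubulin signal should arise. The fusion and CP148 are both strongly and specifically labeled and directly report the recovery of interest.

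Yes, it is very safe to drop γ-tubulin here. Compare the three buffers using the fusion and CP148, and skip the extra vial.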